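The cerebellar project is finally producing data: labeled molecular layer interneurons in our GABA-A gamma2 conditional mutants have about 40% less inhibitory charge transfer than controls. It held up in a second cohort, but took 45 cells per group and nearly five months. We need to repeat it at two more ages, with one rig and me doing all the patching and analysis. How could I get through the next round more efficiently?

Your best saving is probably fewer cells per mouse, spread across enough mice, with a short protocol and automated analysis. Cells from one animal are partly redundant, so first fit a mixed model to your existing data to separate variation between mice from variation between cells, then simulate the next round. Try log-transforming charge, which is usually skewed. As a starting point, three or four cells from each of seven or eight mice per genotype gives about 25 to 30 cells per group. If the coefficient of variation is around 0.5, that is roughly what a 40% reduction needs, allowing for modest clustering. Showing that the effect differs between ages takes considerably more, so decide now whether that is your claim.

Before fixing those numbers, plot every mutant cell against the control range. With some drivers, many labeled cells keep the targeted receptor, so your 40% could be a larger loss diluted by escapers. A cluster near zero plus a control-like group would suggest this, and gamma2 staining in labeled cells can check it. If confirmed, classify cells by an independent measure, such as staining after filling or zolpidem sensitivity, never by charge itself. Analyze the groups separately, and budget recordings as affected cells needed divided by the affected fraction, checked at each age. Skip this if loss is uniform.

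Next, mine the recordings you have. Reanalyze the first one, two and three minutes of each to find the shortest that gives the same answer. Check whether amplitude or frequency carries the effect more cleanly than charge, and whether depth in the molecular layer explains some scatter, since basket and stellate cells differ. If it does, sample a consistent depth. Fix the primary measure before starting and keep recording conditions unchanged so the ages remain comparable.

At the rig, drop secondary protocols and nonessential drug washes, which usually cost a slice per cell. Abandon cells early if they miss your access resistance cutoff, and keep the next slice and pipettes ready. Script the charge measurement and quality checks, validate the script against your hand-analyzed cells, and run it blind each evening.

Set up breeding now, since waiting for animals can cost more time than patching. Splitting litters between the two ages and interleaving littermate controls keeps the rig busy. At three or four recording days a week, about 30 mice means eight to ten weeks of patching for both ages. If mice are scarce, complete the more informative age first. If deletion is mosaic, labeled escapers and unlabeled neighbors provide useful extra controls, provided you verify that they retain gamma2.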